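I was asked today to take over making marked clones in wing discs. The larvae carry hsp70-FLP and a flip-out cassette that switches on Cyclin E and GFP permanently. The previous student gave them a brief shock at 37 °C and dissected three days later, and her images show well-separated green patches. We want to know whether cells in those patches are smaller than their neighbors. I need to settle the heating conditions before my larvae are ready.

I will keep her 37 °C shock. Dropping to 35 °C matters when hsp70-CycE must push salivary gland nuclei into S phase together, because the hotter treatment staggers entry, probably as cells emerge unevenly from a transcription block. But my dissection comes three days later. Heat only triggers a permanent recombination event, and a short, variable recovery will be long over when I measure anything. So I will use her pulse length, return the vials to their usual incubator, and compare cell sizes inside and outside the clones on schedule.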